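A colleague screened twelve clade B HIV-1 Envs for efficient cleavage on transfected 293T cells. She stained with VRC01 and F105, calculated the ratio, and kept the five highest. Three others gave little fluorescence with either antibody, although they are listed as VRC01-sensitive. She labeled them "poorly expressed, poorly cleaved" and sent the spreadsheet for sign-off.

Those three labels are premature. The 197 glycan can obscure the CD4 binding site enough to suppress staining of well-expressed, cleaved Env while still permitting neutralization. She should reassess expression with both 2G12 and PGT121, then normalize PGT151 and F105 separately to a marker that binds, using mock-subtracted values throughout. Any Env resembling a cleaved control, with strong PGT151 and weak F105, should be reinstated. Expressed Envs binding neither remain unresolved. How often the ratio rejects good Envs is unknown, so she should confirm cleavage on a surface Env blot.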